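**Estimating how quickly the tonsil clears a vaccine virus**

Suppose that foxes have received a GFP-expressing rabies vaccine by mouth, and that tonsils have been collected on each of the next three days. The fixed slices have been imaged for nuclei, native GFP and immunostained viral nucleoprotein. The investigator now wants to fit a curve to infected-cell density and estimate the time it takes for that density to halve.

These images arise from two proteins that behave differently. Nucleoprotein builds up in inclusions, whereas soluble GFP is probably lost sooner. The signals agree on day 1, but afterward some antigen-rich cells lack fluorescence from GFP. A curve fitted to green cells can therefore invent or accelerate clearance.

Locate and count cells by cytoplasmic nucleoprotein above negative-control levels, divide by all the volume surveyed, and estimate a halving time only if that density falls. Note GFP separately. The size of the discrepancy is not established, so plot both densities before fitting.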